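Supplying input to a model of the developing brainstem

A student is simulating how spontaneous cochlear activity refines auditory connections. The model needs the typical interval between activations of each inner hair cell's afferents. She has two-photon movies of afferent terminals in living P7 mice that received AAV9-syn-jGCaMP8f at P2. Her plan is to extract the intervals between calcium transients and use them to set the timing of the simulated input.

These intervals could leave the model with about a tenth of the input it needs. Weak viral expression probably hides small transients, and every missed event joins two intervals into one. Obtain the timing from Snap25-GCaMP6s mice instead, since sufficient expression matters more than indicator generation. Record for at least five minutes, pool each hair cell's terminals, and merge peaks within one second before measuring intervals. The cause of the shortfall remains unproven, so check whether dimmer terminals give longer intervals. Even transgenic recordings may miss events, and transients should not be modelled as single spikes.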